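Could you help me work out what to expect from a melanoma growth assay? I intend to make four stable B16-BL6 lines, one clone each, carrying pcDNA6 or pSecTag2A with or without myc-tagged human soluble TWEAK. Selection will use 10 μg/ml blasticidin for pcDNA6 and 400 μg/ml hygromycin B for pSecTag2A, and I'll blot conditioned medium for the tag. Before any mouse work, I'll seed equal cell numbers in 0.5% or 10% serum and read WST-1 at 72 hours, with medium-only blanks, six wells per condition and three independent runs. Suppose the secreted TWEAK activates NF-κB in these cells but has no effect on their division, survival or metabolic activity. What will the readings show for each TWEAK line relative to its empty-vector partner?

WST-1 works best in unpigmented, subconfluent cultures that reduce similar amounts of dye per cell. Your supposition takes care of TWEAK's effect on dye reduction, but B16-BL6 cells make melanin, which absorbs near 450 nm and is absent from medium-only blanks. Its contribution should be small beside the formazan signal unless the cultures darken visibly, and a reading before adding reagent would correct for it.

The comparison also assumes that the partners would otherwise grow alike. Each pair shares its backbone and antibiotic, so the general burden of selection should largely cancel. Integration site and the character of the founding cell do not cancel with one clone each. As a rough guide, a 5% difference in growth rate over four doublings shifts the reading by about 15%. Offsets of that order are plausible, whereas a twofold gap would require a rate difference of about 25%, which you would probably notice during passaging. Clonal variation also has no reason to favour the TWEAK line in both pairs.

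You should expect each TWEAK line to read about the same as its empty-vector partner at both serum concentrations, with all lines higher in 10% than in 0.5% serum. NF-κB activation alone will not generate a WST-1 signal. A modest offset in either direction could recur in all three runs because you are reusing the same clones, so check any such gap in additional clones or pools before attributing it to TWEAK.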